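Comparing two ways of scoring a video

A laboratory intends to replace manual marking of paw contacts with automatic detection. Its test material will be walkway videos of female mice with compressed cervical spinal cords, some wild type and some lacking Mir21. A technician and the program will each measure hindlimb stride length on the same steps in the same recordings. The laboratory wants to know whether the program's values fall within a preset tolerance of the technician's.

Both numbers in each pair describe the very same step. Trouble arises when strides are used to rank animals' abilities: after 12 weeks of cervical compression, female Mir21 knockouts step shorter than wild types while outperforming them in swimming and on a rotating rod. Here, whatever shortens a step shortens it for both scorers, and no ability is being ranked. An ordinary agreement analysis is therefore right. Plot each pair's difference against its mean, estimate bias and limits of agreement allowing for repeated steps per mouse, and adopt the program if those limits meet the tolerance.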